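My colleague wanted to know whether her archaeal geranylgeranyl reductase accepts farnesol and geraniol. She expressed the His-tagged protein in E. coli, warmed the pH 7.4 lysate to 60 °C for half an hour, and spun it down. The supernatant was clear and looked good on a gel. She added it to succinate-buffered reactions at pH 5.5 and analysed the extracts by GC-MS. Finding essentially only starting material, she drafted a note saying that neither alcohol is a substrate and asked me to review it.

The conclusion is premature. Heat-enriched reductase can be fully dissolved at pH 7.4 yet mostly drop out at pH 5.5, which her gel could not show. She should skip the heating, purify fresh lysate on cobalt resin, elute at pH 7.4 and acidify only as she mixes the reactions. Since this warning rests on little evidence, she should also incubate both preparations under assay conditions, spin them and examine pellets and supernatants by SDS-PAGE. Her negatives count only once the enzyme stays soluble and reduces a known substrate.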